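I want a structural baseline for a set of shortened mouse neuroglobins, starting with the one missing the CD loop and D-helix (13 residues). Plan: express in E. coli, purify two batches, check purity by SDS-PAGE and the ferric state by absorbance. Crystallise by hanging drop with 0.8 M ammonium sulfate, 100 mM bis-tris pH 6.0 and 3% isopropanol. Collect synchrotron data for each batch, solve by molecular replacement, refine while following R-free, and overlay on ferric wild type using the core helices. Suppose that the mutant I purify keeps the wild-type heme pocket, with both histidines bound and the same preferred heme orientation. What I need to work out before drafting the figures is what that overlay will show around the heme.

The step most likely to do something besides its intended job is data collection. X-rays reduce ferric heme at doses well below those that spoil diffraction, so your absorbance check won't establish the oxidation state in the final model. To change the overlay, though, reduction would have to release a histidine or move the heme. Ferrous neuroglobin is also bis-histidine and low-spin, and the expected bond changes, roughly hundredths of an ångström, are within ordinary coordinate error. Cryocooling further restricts rearrangement.

The mother liquor could matter if it supplied a competing ligand or protonated the distal histidine. Sulfate, bis-tris and 3% isopropanol compete poorly with a tethered histidine, free ammonia is scarce at pH 6, and that pH is too mild to break the coordination substantially.

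Packing could shift the new C–E junction or the exposed propionates, but it is unlikely to overcome two iron–histidine bonds in a buried pocket. Crystallisation could enrich one heme orientation, but the two differ mainly in buried methyl and vinyl positions, giving the lattice little to select on. Modest occupancy changes are more plausible than a reversed preference.

Expect the overlay to show a closely superimposable heme, with His64 and His96 (wild-type numbering) bound at roughly 2 Å and the same dominant orientation. Wild type contains both orientations, roughly 70:30, so model the minor one if the density supports it. Differences should concentrate at the deletion junction, the start of helix E and nearby side chains or propionates. Draft the figure around a conserved heme site, describing the crystals as prepared ferric and probably photoreduced during collection.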